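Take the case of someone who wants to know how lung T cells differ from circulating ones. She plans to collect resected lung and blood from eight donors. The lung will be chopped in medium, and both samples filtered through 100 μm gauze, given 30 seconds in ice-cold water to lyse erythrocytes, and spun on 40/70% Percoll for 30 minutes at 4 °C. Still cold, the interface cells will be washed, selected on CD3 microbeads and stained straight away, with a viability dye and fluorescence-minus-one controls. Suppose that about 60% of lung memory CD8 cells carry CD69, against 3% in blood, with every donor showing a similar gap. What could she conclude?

The detail that stands out is that CD69 is an early activation marker, and we have selected the cells with an antibody to CD3, part of the receptor that switches it on. For the beads to have created the signal, however, the cells would need to make new protein and carry it to the surface, which takes roughly an hour or more near body temperature. Ours stay cold and are stained at once. The blood cells also meet the same beads, and only 3% of them are positive.

Could the gradient or the selection have favoured cells that already carried CD69? Some uneven recovery is likely, but to turn 3% into 60%, we would have to recover positive memory CD8 cells about fifty times as efficiently as negative ones, and do so only in the lung samples. A broad 40/70% density cut and selection on a marker common to all T cells offer no such discrimination. They might shift the percentage modestly, but they cannot account for this gap.

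We can therefore conclude that CD69 is far more common on memory CD8 cells from these lungs than on those in the same donors' blood, by about twentyfold and consistently across all eight. Since CD69 helps hold lymphocytes in tissue by opposing the exit receptor S1PR1, this is the pattern we would expect if much of the lung's memory CD8 population is tissue-resident.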